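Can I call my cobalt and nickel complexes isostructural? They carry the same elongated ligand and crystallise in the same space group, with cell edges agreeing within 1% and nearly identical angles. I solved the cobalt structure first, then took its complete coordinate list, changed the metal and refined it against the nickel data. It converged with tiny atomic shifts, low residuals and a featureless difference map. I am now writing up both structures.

Yes. Doubt arises when the claim rests on a comparison that may cover only part of the crystal. XPac can find a 3-D match using alternate molecules, and Mercury's 15-molecule overlay can miss different stacking of double layers of long molecules.

Your complete cobalt model, however, fits the nickel data in essentially the same cell with the same symmetry. That accounts for every molecule and for the stacking, so no unmatched portion remains. Report the complexes as isostructural in the usual way, tabulate both cells, and mention that one model was refined from the other's coordinates.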